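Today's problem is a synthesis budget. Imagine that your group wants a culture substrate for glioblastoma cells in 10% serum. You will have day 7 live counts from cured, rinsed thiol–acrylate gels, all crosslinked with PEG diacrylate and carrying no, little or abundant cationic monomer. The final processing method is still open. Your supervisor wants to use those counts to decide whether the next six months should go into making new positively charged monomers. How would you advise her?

Those six months rest on the claim that the cells need charge, and counts from rinsed gels cannot establish it. On such gels, the highly charged formulation wins easily. But after dialysis and ethanol disinfection, the neutral gel supports around ten times as many live cells at a week and draws level. The weakly charged gel gains a bit less, and the highly charged one gains nothing. You could spend half a year optimizing a feature the cells can do without.

So put one experiment ahead of the synthesis. Cast every formulation from sterile ingredients, above all the neutral one, and divide each in two. Leave one half for rinsing only. Dialyze the other half against water for several days, then immerse it in 70% ethanol for an hour. Keep both steps, because neither is known to work by itself. Wash everything three times with PBS and equilibrate in medium for an hour at 37°C. Seed both halves together, with plastic wells beside them. On days 3 and 7, count living and dead cells and examine their shapes. Then ask how far charged gels lead neutral ones in each half.

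Since you are choosing a substrate, notice what else to expect. The gels still fall short of plastic at a week. Cells on weakly charged gels spread and then mostly round up. Highly charged gels have more dead cells after treatment, although their live counts hold steady.

We don't know whether the treatment extracts something or changes the material. And the pattern is established for just one glioblastoma line on one gel family, so let your own comparison settle the budget.

If the lead remains, you have an advantage that survives this treatment and a reason to explore new monomers, though residues are not excluded. If the lead disappears, shelve the synthesis and choose your substrate from treated gels.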